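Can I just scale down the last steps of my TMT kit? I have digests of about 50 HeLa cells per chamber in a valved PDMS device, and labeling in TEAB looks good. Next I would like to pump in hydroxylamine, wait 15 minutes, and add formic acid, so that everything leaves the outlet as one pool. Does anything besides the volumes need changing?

Yes, swap the quencher for Tris. Hydroxylamine followed by formic acid in PDMS can leave dark channels and bubbles that obstruct flow. Add one third of your reaction volume of 200 mM Tris, pH 8, and shake for a full hour, since chambers mix slowly. Then add an equal volume of 10% formic acid. Tris uses up the spare TMT and avoids the bubbling, even with TEAB and 5% acid. This rests on observations from a single platform, so check that a blank device stays clear before loading cells.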